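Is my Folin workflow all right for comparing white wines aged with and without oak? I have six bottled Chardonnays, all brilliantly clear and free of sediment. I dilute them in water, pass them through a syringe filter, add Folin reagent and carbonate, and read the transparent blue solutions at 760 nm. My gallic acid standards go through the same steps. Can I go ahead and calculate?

**Best answer:** Yes, you can. Filtering ahead of the reaction causes trouble when a sample is cloudy, because the discarded particles can carry compounds that would have produced colour. With a pulpy must, you would react first and filter just before reading.

Your wines are already clear and have no sediment, so there is no such fraction to lose. Keep your workflow. Subtract the blank, subtract the calibration intercept, divide by the slope and multiply by the dilution factor. Report gallic acid equivalents, remembering that other reductants, including sulfite, also affect Folin readings.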